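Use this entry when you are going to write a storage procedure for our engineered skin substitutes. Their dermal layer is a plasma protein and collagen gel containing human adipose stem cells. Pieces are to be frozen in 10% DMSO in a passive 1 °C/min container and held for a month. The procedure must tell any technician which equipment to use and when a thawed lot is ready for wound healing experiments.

1. Name the container model and load. A shared rating can hide a threefold spread in cooling time.
2. Attach repeat traces from a dummy vial of medium at that load. Crossing from −10 to −40 °C should take around 30 minutes or a little longer, which corresponds roughly to the rated speed.
3. If it is far quicker, test one batch in both that container and a slower one, and adopt the slower if recovery improves. Slowing down is not guaranteed to help. Where testing is impossible, specify polyethylene foam with a conductive core.
4. Require −80 °C storage, because growth and secretion suffer at −40 °C.
5. Require dead and total nuclear counts, IL-8 and VEGF at 24 and 96 hours, alongside same-batch unfrozen pieces. Lots that look equally alive on day one can secrete much less and lose more cells later.
6. Record gel dimensions, since contraction mimics growth.
7. Write the release rule around all three outcomes, as even poor lots can stay about 90% viable. Release a lot when its dead fraction is steady, its cell number rises and its secretion builds.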